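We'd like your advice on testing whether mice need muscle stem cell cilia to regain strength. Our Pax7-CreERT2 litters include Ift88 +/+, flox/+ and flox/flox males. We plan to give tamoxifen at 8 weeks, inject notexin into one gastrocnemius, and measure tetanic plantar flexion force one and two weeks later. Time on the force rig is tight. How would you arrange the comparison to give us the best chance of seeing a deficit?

Most people would combine +/+ and flox/+ into one large control group. Here that reduces the difference you are looking for, because young male heterozygotes are intermediate in both stem cell ciliation and force recovery. In litters like yours, they would make up about two thirds of the pool.

Give priority on the rig to Cre-positive +/+ and flox/flox littermates, all treated with tamoxifen, and analyze Cre-positive heterozygotes on their own. Record force before injury so that each mouse's day 7 and day 14 readings become fractions of its starting strength. To verify deletion, stain uninjured fibers from four or more mice per genotype for PAX7 and detyrosinated tubulin, and compare blinded ciliation scores by animal.

Will this guarantee a clear result? No. Knockouts do recover less force than wild type in this setting, and the right controls stop you from diluting that gap, but a small or variable cohort can still miss it. Size the experiment for knockout versus +/+, and make that your primary comparison.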